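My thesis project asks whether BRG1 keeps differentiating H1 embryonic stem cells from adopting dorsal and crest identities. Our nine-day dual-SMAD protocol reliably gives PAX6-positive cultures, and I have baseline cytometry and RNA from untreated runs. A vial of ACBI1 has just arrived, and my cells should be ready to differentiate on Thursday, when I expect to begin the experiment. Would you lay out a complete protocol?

A fate marker can reveal a protein's role only if that protein's activity was missing when the fate was being chosen. ACBI1 acts quickly, yet starting it at induction can leave crest and dorsal markers at baseline however long you continue. Whether this reflects residual BRG1 or delayed chromatin change is unknown. Either way, your experiment begins on Wednesday.

1. On Wednesday, day −1, put 0.5 µM ACBI1 or matched DMSO into the pluripotency medium.
2. On Thursday, test parallel wells for BRG1 depletion and preserved OCT4 and NANOG. This addresses the worry that early dosing disturbs pluripotency.
3. Seed 200,000 single cells/cm² on Matrigel in induction medium with 10 µM Y-27632 and the assigned treatment. Supply fresh compound daily through day 9. These pretreated cultures and their vehicle controls are your central comparison.
4. Find how early treatment must begin by giving other wells their first dose on day 0, 1, 2 or 3, continuing to harvest.
5. Find how long it must last by washing out Wednesday-treated wells on day 0, 1, 2 or 3. Check that BRG1 comes back, which should take no more than a day.
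6. Collect on days 6 and 9 for PAX3 and MSX1 qPCR and for SOX2, PAX6 and NGFR cytometry. Gate crest as NGFR-positive and negative for both other markers. Expect a minority, perhaps a tenth, which PAX6 alone could conceal.
7. Adopt the briefest exposure that matches uninterrupted dosing for your readout. Crest will probably need treatment until day 2 or 3, and dorsal transcripts until about day 1. Do not expect crest from pretreatment alone.
8. Because the compound also removes SMARCA2 and PBRM1, repeat with SMARCA4 knockdown started 72 hours before induction. Look for a similar phenotype, allowing for some differences.

Support for these timings is limited to one line and protocol, and leads under 24 hours are untested. Steps 4 and 5 will show what holds in your cells.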